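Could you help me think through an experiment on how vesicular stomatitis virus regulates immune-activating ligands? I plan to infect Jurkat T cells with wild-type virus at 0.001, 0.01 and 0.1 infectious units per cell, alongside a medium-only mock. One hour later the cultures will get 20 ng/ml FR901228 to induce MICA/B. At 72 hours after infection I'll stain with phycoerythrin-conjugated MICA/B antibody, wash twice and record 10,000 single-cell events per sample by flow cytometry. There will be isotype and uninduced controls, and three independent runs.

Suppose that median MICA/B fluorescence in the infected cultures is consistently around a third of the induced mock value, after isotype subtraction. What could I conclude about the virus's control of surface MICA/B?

The 72-hour harvest stands out. VSV completes a replication cycle in hours and kills Jurkat cells, so even your lowest dose should spread through the culture within roughly a day or two. FR901228 at 20 ng/ml, about 37 nM, also drives apoptosis over that period. Would enough healthy cells remain to show regulation? Probably not. I'd expect mostly dead or dying cells in the infected cultures, and a damaged induced mock too.

Dying cells stop making protein, shed surface molecules and bind antibody nonspecifically. Isotype subtraction cannot correct for all that, and 10,000 single-cell events can easily be 10,000 dead cells. A reproducible fall to a third could therefore come from toxicity alone, and would not establish that the virus regulates MICA/B.

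Harvest at roughly 16–20 hours instead, gate on cells negative for both a viability dye and annexin V, and report viability and infected fraction at each dose. If the reduction persists there, you can conclude that infection lowers induced surface MICA/B on living cells.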